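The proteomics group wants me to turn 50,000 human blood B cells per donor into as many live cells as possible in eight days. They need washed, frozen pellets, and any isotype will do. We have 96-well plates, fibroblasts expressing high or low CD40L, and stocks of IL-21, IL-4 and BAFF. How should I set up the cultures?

With several growth-promoting reagents on the shelf, my instinct is to use them all at full strength. That assumes that their benefits add up. But cells respond to signals in combination, and something that helps in one setting can harm in another.

Here the full-strength recipe would put IL-4 on high-CD40L feeders, which happens to be a pairing that can perform worst. With IL-21 present, even 1 ng/mL IL-4 can reduce viability and yield, and strong CD40L deepens the loss. I'd be spending an extra cytokine to get smaller pellets.

If they needed IgE, I'd accept some loss and use plenty of low expressers. They don't, so IL-4 stays in the freezer, as does BAFF, which adds little. I'll seed 1,000 B cells on about 4,000 feeders per well, check both lines by live counts with the first donors, and give 10 ng/mL IL-21 as the only cytokine.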